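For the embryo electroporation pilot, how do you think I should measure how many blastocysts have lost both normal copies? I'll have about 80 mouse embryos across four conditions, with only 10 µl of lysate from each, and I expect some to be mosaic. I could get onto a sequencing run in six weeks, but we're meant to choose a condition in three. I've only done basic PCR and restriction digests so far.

I'd PCR across the cut site in each blastocyst and send the products for commercial Sanger sequencing, which usually takes a few days. Free software such as ICE or TIDE compares each trace with an unedited control and estimates how much wild-type sequence remains, so you can recognise mosaics using little more than the PCR you already know.

Design a 500 to 700 bp product with the cut about 200 bp from the sequencing primer. Use 2 µl of lysate in a 25 µl reaction for 35 to 40 cycles, making sure any proteinase K has been heat inactivated. If bands are faint, put 1 µl into a nested PCR for 20 to 25 cycles. Spend the first week testing this on spare unedited blastocysts, with a lysis buffer blank to catch contamination. Check each product on a gel, then have the provider clean it up and sequence it.

Set your categories beforehand. I'd call under 10% wild type a likely loss of both copies, 10 to 90% partly edited, and over 90% essentially unedited. Sanger can miss wild type below about 5 to 10%, and it can't reliably separate heterozygotes from mosaics. Record frameshifts separately, since in-frame edits may still function, and remember that a large deletion can hide an allele. Count failed PCRs as unscored.

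If a restriction site overlaps the cut, a digest is a good cheaper screen. Edits that destroy the site leave uncut product, while a cut band suggests remaining wild type. Include a wild-type control that digests completely, and sequence the fully resistant samples. Skip T7 endonuclease assays, because embryos with two identical edits look wild type.

Nested PCR with a wild-type-specific primer can detect less wild type than Sanger, but I wouldn't rely on it for this deadline. Small indels can still amplify and look wild type unless you anneal hotter or lower MgCl₂ to about 0.8 to 1.0 mM. What works varies between labs, so you'd first need to test both on known mutants, then check the assay on blastocysts.

Choose the condition giving the most fully edited blastocysts per embryo electroporated, so survival counts too. With about 20 per group, only large differences will be convincing, so break ties on development. Freeze the remaining lysate for the six-week run to check for low-level mosaicism.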